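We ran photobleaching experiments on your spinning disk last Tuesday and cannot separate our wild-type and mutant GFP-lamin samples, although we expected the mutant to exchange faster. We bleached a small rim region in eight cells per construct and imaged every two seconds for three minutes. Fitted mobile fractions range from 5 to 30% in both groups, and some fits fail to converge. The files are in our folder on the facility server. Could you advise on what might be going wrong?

Most likely, three minutes is too short. Assembled lamins exchange over hours, so even a faster mutant may barely recover in that window. Without a plateau, the fit cannot determine the mobile fraction, which would explain the scatter and failed convergence.

For the next session, I would do the following:

- Take five prebleach frames, bleach a rim segment by about 70%, and image every two seconds for 30 seconds, then every five minutes for three hours or more.
- Use 37°C, CO2, focus lock and small z-stacks. Multipoint acquisition should allow 15 cells per construct, repeated on three days.
- Choose dim, similarly expressing cells, since excess nucleoplasmic GFP-lamin adds a fast component.
- Include a fixed sample to check for drift and reversible GFP bleaching.

Movement and imaging-induced bleaching could also contribute, and you can check both in Tuesday's files. If the bleached patch wanders out of your measurement region, register the frames. If unbleached nuclei fade, lower the exposure next time. Subtract background, normalise to whole-nucleus intensity and overlay the averaged curves without fitting.

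If the longer curves still do not plateau, compare recovery at fixed times, such as one and three hours. Should the constructs remain indistinguishable, compare their nucleoplasm-to-rim ratios or salt and detergent extractability, since the mutation may alter the assembled fraction without changing exchange. If yours is a B-type lamin, its farnesyl membrane anchor may also hold a poorly assembling mutant at the rim and slow its recovery. To check before concluding that the mutation has no effect, change the C-terminal CaaX cysteine to serine in both wild type and mutant, and compare that pair.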